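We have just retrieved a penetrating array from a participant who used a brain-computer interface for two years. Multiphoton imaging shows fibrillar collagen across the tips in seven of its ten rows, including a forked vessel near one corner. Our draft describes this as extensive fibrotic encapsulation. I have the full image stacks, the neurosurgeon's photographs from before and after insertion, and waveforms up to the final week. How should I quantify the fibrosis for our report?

Hold off on calling it fibrosis. The participant's own pia is collagenous and may have been dragged over the tips during retrieval, which could account for most of those rows. That forked vessel lets you check.

1. Use the two surgical photographs to mark where each electrode entered the untouched cortex.
2. Trace the fork and any other vessels in your tip-facing images. Flip the trace, since the surgeon looked from the opposite side.
3. Superimpose it on the earlier photograph. Shared vessel paths identify native pia. Support for this approach is still slender, so make sure deliberately misaligned overlays agree less well.
4. Inspect waveforms within the matching area. Large spikes through the final week argue for successful penetration followed by displacement at retrieval. Weak signals cannot settle whether those tips ever entered cortex.
5. Examine side views for cellular tissue extending down from the base without clear vessels, which suggests new growth. Finding pia does not exclude it.

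Report pial, probably fibrotic, and unresolved coverage separately, and calculate fibrosis without the pial tissue.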